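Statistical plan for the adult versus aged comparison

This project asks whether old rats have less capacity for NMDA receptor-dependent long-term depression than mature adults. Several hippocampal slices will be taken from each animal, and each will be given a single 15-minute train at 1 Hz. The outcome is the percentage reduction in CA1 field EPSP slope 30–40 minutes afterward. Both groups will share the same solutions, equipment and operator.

Capacity will be assessed only from trains begun 5–7 hours after dissection, with similar timing in both groups. Depression at this frequency develops slowly in freshly cut tissue, especially from old animals, so an earlier comparison can show a temporary shortfall even when rest times match. As the window has limited support, pilot plots of depression against elapsed time must show both ages leveling off, or we will adjust it. We will test the age-by-time interaction with slices nested within rats. Recordings from 3–5 hours will be reported on their own, since late testing might conceal a genuine impairment.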